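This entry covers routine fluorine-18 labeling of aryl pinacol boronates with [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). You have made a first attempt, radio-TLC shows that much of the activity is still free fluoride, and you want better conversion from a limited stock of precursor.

1. Dissolve the boronate and equimolar copper complex separately in DMA, so that copper can meet fluoride first.
2. Stir the dried [18F]TBAF in n-butanol with only the copper solution for 5 minutes at room temperature. This may let a copper–fluoride complex form.
3. Add the boronate last, then heat at 110 °C for 10–15 minutes. Combining everything at once can halve conversion at low loading.
4. Try this before spending more precursor. The evidence covers one substrate, so compare replicates with and without the stir on yours.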